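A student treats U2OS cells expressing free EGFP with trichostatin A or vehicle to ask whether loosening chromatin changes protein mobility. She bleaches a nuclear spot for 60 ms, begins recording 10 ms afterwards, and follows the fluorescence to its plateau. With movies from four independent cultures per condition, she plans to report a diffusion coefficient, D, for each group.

**Why might her two coefficients differ even if most EGFP moves identically?**

One group might contain a few percent of slow molecules. Unable to escape the beam, they contribute disproportionately to the dark spot and reduce a single fitted D. Assuming an instantaneous bleach reduces it further.

**How should she decide whether such molecules need modelling?**

Published findings on free EGFP are mixed, so her own data must decide. She should solve ∂c/∂t = D∇²c − k(x,t)c within each sealed nuclear outline, simulating the 60 ms exposure and 10 ms wait, with bleaching rate k matched to the first profile. After normalising like the data and fitting entire curves, she should average each group's residuals and examine the opening frames. She then tries two populations obeying that equation, starting near 50 and 1 µm²/s with 5% slow. The second is justified only where it removes a mismatch seen across cultures.

**What should she report?**

She should compare the fast coefficient and the pre-bleach slow fraction of the whole nucleus as distinct outcomes, resampling cultures for confidence intervals. Only the former describes how most EGFP moves.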